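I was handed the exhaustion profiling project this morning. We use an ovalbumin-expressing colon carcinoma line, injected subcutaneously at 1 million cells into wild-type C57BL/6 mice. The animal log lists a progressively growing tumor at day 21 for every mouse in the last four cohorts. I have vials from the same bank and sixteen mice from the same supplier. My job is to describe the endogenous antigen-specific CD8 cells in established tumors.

A strong antigen in immunocompetent mice makes me consider whether the grafts will survive the early CD8 response. When they do not, adding cells may fail, whereas a single 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can let them all establish. The CD8 cells come back by about three weeks, entering the tumor in large numbers and expressing exhaustion markers.

But our log shows that this line already grows in every mouse under the conditions I will use. There is no loss to prevent. Depletion would only raise doubts about whether the returning cells have a normal repertoire and residency phenotype. It could also complicate later therapy work, since blocking the implantation response can prevent cures by radiation plus anti-CTLA4, although that is untested for treatment begun three weeks after anti-CD8. I will implant as usual.

1. I will thaw a banked vial, keep the passage number close to that of earlier cohorts, and check viability.
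2. On day 0, I will inject the usual 1 million cells subcutaneously into all sixteen mice.
3. I will measure tumors two or three times weekly and record the fraction that take.
4. At about day 21, or earlier if humane endpoints require it, I will harvest, weigh and dissociate the tumors.
5. My panel will cover viability, CD45, CD3, CD8, ovalbumin multimer, PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67. I will add CD103 for residency, and CD4 and Foxp3 for regulatory cells.
6. I will use counting beads to calculate CD8 cells per gram, correcting for the fraction of each tumor stained.
7. I will stimulate an aliquot with the cognate peptide and measure interferon gamma against an unstimulated well, since surface markers do not prove dysfunction.

I can book the cytometer for three weeks after injection.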